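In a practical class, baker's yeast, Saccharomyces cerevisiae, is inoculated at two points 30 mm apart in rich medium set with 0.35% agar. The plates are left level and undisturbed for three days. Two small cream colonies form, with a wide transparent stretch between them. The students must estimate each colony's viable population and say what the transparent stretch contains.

**Question 1. When can transparent soft agar hold a large population?**

It can do so when cells swim through the gel ahead of visible growth. Around swimming Bradyrhizobium, expect roughly 10⁷ CFU/ml at 4 mm beyond the edge and 10⁸ between colonies. Extrapolating a steep decline from the visible edge can then underestimate the outer count about 100-fold.

**Question 2. Does that concern apply to these plates?**

No, because baker's yeast cannot swim. Daughter cells remain beside their mothers, so the colonies expand only by growth. The students can read the transparent stretch as essentially free of yeast. The colonies simply have not reached it, and there is no reason to invoke hidden cells or killing.

**Question 3. How should the populations be estimated?**

Remove each whole colony with its underlying agar and disperse it thoroughly in a total of 5 ml. Spread 0.1 ml of serial tenfold dilutions, incubate, and count plates bearing 30 to 300 colonies. CFU per original colony equals count × 5 ml/(0.1 ml × dilution).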